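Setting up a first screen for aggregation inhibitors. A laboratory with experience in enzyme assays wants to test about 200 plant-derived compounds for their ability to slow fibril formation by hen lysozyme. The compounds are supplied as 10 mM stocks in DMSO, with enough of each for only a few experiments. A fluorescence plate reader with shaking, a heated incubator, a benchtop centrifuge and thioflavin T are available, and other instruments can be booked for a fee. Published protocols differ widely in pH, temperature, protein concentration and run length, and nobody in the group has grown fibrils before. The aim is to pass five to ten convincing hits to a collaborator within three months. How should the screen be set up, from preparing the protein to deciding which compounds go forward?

I'd run a seeded thioflavin T (ThT) screen, then confirm hits without dye. Many plant compounds quench or displace ThT, so fluorescence alone will give you false hits.

Spend the first three weeks making the assay reproducible. Dissolve one lot of lysozyme in 50 mM glycine-HCl, pH 2, with 100 mM NaCl, filter at 0.22 µm and check the concentration by A280 (2.64 for 1 mg/mL). For seeds, shake 10 mg/mL at 60 °C until ThT plateaus, usually within several days. Confirm fibrils by electron microscopy, then sonicate and freeze aliquots.

Start with 150 µL per well of 1 mg/mL lysozyme, 20 µM ThT and 1 to 5% seed by protein mass, shaken at 55 to 60 °C in tightly sealed black plates. Fill the edge wells with water. If the reader cannot get that hot, use the incubator and read at intervals after consistent cooling. Adjust the seed to reach a plateau in two or three days, and aim for Z′ above 0.5. If growth is too slow, or your collaborator needs near-neutral pH, try 2 to 3 M guanidine hydrochloride at pH 6.5 and 50 °C, although it can weaken compound binding.

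Screen in duplicate at 100 µM and 1% DMSO, which uses just 3 µL of each stock. Include DMSO controls and protein-free blanks on every plate, and rank by half-time and growth rate. Seeding can miss nucleation inhibitors, so add an unseeded run if hits are scarce.

Retest the best 20 to 30 at five concentrations. Add each to finished fibrils too, since an immediate signal drop indicates interference. Then spin dye-free reactions at top speed for 30 minutes and compare supernatants by SDS-PAGE, having checked that control fibrils pellet.

Keep the last month for electron microscopy and repeats with fresh compound. Forward those that delay aggregation dose-dependently, keep more protein soluble and give fewer fibrils without amorphous precipitate.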